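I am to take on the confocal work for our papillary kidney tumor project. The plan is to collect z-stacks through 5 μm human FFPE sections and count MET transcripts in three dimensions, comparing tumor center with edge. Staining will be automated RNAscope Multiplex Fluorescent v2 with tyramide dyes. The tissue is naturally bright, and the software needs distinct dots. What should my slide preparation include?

Ordinarily I would photobleach during pretreatment, safely ahead of all the reagents, but that timing leaves RNAscope staining worse. I have only anecdotal grounds for this, and RNA damage by alkali is just a guess at why. Still, a confocal cannot recover dots that never developed, and its pinhole won't reject autofluorescence in the focal plane.

Bleaching at the end could wipe out my dyes, so I want the gap between AMP3 and the first HRP reagent. There I'll rinse in PBS and lay the slides in a clear dish of 4.5% hydrogen peroxide and 24 mM NaOH in PBS. They get 30 minutes on the white lightbox, then plenty of sterile deionized water and wash buffer.

That gives countable dots in this kind of tissue, though I can't assume they all survive. I'll take matching stacks of adjacent bleached and unbleached controls and compare POLR2A counts after subtracting dapB. If those hold up, with less background and a clean negative control, I'll bleach every MET slide after AMP3.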